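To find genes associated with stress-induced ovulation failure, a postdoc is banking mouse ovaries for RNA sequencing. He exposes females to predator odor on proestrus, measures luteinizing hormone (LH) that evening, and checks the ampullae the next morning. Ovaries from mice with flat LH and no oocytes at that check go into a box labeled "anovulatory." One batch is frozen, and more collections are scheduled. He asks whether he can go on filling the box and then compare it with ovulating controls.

The comparison depends on the label, and the label has not been established. Some stressed mice with these findings have oocytes further along the oviduct, apparently because they ovulated early. Their ovaries would be forming corpora lutea, with very different gene expression from ovaries whose follicles never ruptured. Even one could distort a small sequencing group.

He should assign each remaining mouse only after the following examination.

1. At 16 to 17 hours after the expected LH peak, remove each oviduct intact with its ovary and a short length of uterus. Preserve the ovary promptly for RNA without cutting the tube. Check that concurrent controls have distended ampullae holding cumulus-enclosed oocytes.
2. Under a dissecting microscope, in buffered saline, puncture distended ampullae and count.
3. If an ampulla is flat or yields nothing, work through the entire oviduct with fine needles, recording the number and position of oocytes and flagging damage. This is the step that protects the sequencing comparison.
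4. Sort the mice into approximately normal ovulation for ampullary oocytes, apparent early ovulation for downstream oocytes, and no ovulation detected for two completely searched, empty tubes. Leave incomplete negative searches unclassified.
5. Define a surge separately, for instance as LH above the proestrous morning mean plus three standard deviations, and tabulate it against those classes. Neither LH nor an estrous smear can substitute for the search.

Only the third class belongs in the box, and even those mice might have ovulated later. Apparent early ovulators may be around one in ten of the females without a detected surge, but that figure is poorly established and very uneven between cohorts. He should track it himself and confirm timing with an earlier collection.

The frozen batch should be relabeled "no surge detected, ampullae empty." Where an ovary can be spared, he can look for fresh corpora lutea. Unresolved samples should stay out of the main comparison.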